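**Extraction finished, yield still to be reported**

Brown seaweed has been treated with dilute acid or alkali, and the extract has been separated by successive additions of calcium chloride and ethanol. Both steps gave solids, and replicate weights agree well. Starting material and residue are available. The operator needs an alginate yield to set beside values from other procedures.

**Action:** Measure the sugars in both precipitates before calling either alginate. Acid-hydrolyse washed, dried portions, with a known alginate as a recovery control. Run anion-exchange chromatography for mannuronic and guluronic acids (alginate), fucose (fucoidan) and glucose (laminarin). Also determine ash.

**Reason:** Mild extraction can give a reproducible calcium pellet consisting mainly of other substances, with fucose above mannuronic acid. Weight alone may inflate yield severalfold, possibly tenfold or more. Meanwhile, alginate that stays soluble can turn up in the ethanol fraction.

**Calculation:** For each precipitate, yield (%) equals 100 × dry precipitate mass × 0.907 × the sum of both recovery-corrected uronic acid mass fractions ÷ dry seaweed mass. State whether the seaweed was raw or pretreated.

**Check:** Weigh and analyse the biomass and residue likewise. The mass of each sugar across both precipitates should not exceed its starting mass minus its mass in the residue.

**Limits:** The size of the error is uncertain, so apply no fixed discount. Without sugar data, describe the pellet as calcium-precipitated solids of undetermined alginate content. Reserve weighing alone for purified alginate of verified composition.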